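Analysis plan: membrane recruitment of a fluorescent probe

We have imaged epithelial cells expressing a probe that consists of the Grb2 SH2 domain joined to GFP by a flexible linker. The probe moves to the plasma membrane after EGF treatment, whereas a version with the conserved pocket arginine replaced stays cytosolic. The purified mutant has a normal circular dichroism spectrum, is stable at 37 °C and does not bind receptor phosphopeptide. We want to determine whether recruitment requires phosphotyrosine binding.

We will interpret the mutant as a straightforward loss of binding. Such a mutant becomes ambiguous when the SH2 domain also activates an enzyme through direct contact, as in Fes or Abl. There the substitution may disturb the activating surface without unfolding the domain, and ligand-free NMR spectra of wild type and mutant should be compared first. Our probe contains only an SH2 domain and a flexibly attached tag, and the readout is its location. It has no catalytic domain to contact, so that comparison is unnecessary.

For each cell, we will subtract background and calculate the ratio of membrane to cytosolic fluorescence before and after EGF. We will compare the change in that ratio between constructs, using cells of similar total brightness and the same imaging times. Cells will be averaged within each independent transfection, which will be the unit of replication.

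If the mutant consistently fails to move at matched expression, the existing folding and binding controls are sufficient. We will report that recruitment of the probe requires phosphotyrosine binding.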